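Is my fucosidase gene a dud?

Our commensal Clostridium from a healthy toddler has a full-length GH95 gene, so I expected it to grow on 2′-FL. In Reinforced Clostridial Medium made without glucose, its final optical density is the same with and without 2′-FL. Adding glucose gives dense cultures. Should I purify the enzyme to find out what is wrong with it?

Best answer: Hold off on purification. A fucosidase can be highly active in a tube while its owner looks negative, because the basal medium can hide use. Your glucose cultures never needed that enzyme.

Look for a secretion signal peptide on the GH95, and for a fucosyllactose transporter complete with its binding protein. Either makes the medium a strong suspect. With neither, the enzyme probably never meets the sugar, and the gene gives little reason to keep trying media.

If either is present, compare your broth with yeast-Casitone (YCFA minus fatty acids) for 48 hours on 1% 2′-FL. Each needs no-sugar, glucose and uninoculated tubes, plus a known user. Whatever the turbidity, run the supernatants on thin-layer plates against 2′-FL, lactose and fucose, and measure organic acids.

Disappearance with extra growth or acid means use, while accumulation of both lactose and fucose shows only cleavage. If your strain leaves the sugar intact in both media and the reference consumes it, report "use not detected" under those conditions. The effect is documented only narrowly, in C. perfringens, so your own comparison must decide.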